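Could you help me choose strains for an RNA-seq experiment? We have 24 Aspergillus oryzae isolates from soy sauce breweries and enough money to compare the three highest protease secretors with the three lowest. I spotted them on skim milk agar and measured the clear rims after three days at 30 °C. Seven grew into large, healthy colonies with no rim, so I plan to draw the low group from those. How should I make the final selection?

First repeat the screen with a week of refrigeration before scoring. A. oryzae can cover its halo as it forms, so your low group may simply be fast spreaders. An earlier reading may catch too little enzyme. At 4 °C, growth essentially stops while secreted protease keeps diffusing and slowly digesting.

Spot about 1,000 conidia on replicate, equally deep plates of one nitrate-free milk medium. Grow for 3 days at 30 °C, mark and photograph the edges, then hold for 7 days at 4 °C, protected from drying. Record colony diameter C, outer clearing diameter H, and halo width, (H − C)/2.

These timings have limited support, so pilot them. Colonies should stay at their marks, a known producer should clear beyond its edge, and blank agar should remain opaque. Shorten growth if space runs out, then give all isolates the same schedule.

Shortlist the extremes and choose your six by assaying supernatants from your RNA-seq culture conditions at the relevant pH and temperature. Halos are rough, and may favor mobile or cold-active enzymes.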